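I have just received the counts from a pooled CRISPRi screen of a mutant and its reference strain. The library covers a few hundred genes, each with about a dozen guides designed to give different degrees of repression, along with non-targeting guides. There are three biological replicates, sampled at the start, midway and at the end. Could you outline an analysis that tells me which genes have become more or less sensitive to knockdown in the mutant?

Plan on producing two hit lists and reporting their union. One comes from the area between the strains' curves, and the other from their fitted fitness at zero predicted strength.

The second list matters because a highly sensitive gene has little room to look worse. Most of its guides are fully depleted in both strains, leaving only the weakest to show a change. Its area can therefore look unremarkable despite a real difference.

Begin with samples matched for generations. Express fitness as log2 fold change against the non-targeting guides, and put predicted strength s on a scale of 0 to 1.

Fit every gene separately in each strain using f(s) = B/(1 + exp(−H(s − M))), where B, H and M describe plateau, steepness and midpoint. Weak guides can still repress, so let M go negative and let f(0) depart from zero. Do not throw out curves for being low and flat.

Subtract the reference curve from the mutant curve. Record the average difference and the difference at zero, or at the weakest strength both strains cover if zero is poorly represented. Negative values indicate increased sensitivity, and positive values indicate reduced sensitivity.

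Build 95% intervals for both with a paired bootstrap that carries replicate variation. Either interval excluding zero is enough for candidacy. Apply any false discovery correction to all the tests together. Above all, let weak-end hits stand whatever their area, and label each gene by direction and detecting score.

Then plot mutant against reference for each measure. Most genes should sit on the diagonal. Judge them against any general drift, but be aware that removing it can hide effects common to sensitive genes.

For weak-end candidates, confirm that several weak guides agree and remain above the detection limit. Where all guides have saturated in both strains, turn to your midway samples, and leave the gene unresolved if those have too.

Finally, rebuild key candidates with weak, strong and non-targeting guides. Expect the weak guide to tell the strains apart and the strong guide to harm both. Few hits of this kind have been validated, so this is your best check. Expect few additions if your weak guides cost neither strain anything.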